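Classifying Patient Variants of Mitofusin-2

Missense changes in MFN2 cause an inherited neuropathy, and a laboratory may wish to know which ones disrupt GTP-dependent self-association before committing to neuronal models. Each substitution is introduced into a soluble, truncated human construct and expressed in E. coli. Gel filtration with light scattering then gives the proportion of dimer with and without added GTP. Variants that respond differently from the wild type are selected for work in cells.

Most investigators would begin by purifying the panel in 400 mM salt with 5 mM MgCl₂. Under those conditions, MFN2 retains host nucleotide and is largely dimeric before the assay starts. A normal protein can therefore seem unresponsive, and differences between variants may reflect carryover.

A sound classification starts from empty monomers. Omit magnesium, which generally stabilizes bound nucleotide, and use 1 M NaCl during lysis and nickel chromatography. Dialyze overnight in 800 mM NaCl, still without magnesium, and complete any tag removal. Keep everything at 4 °C and pH 7.5 with 2.5 mM β-mercaptoethanol. Only the final gel filtration uses 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Because experience is limited to one construct and its point mutants, verify each preparation. A denatured aliquot should show no nucleotide by ion-pair reversed-phase HPLC at 254 nm, and untreated protein should measure roughly 50 kDa. Then incubate 50 µM protein with 500 µM GTP for two hours at room temperature, and select variants by comparing their dimer fractions with that of the wild type.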